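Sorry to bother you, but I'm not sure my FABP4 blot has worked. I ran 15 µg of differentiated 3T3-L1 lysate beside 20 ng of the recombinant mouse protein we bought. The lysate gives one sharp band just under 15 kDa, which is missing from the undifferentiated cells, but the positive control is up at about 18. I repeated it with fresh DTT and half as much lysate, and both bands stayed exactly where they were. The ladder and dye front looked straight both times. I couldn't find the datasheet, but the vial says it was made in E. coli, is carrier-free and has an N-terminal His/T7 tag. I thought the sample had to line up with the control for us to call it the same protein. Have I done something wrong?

You haven't done anything wrong, and your blot has worked. Native mouse FABP4 is about 14.7 kDa, just where your lysate band sits. The recombinant protein carries a His/T7 tag, which together with its linker typically adds 3 to 4 kDa, so about 18 kDa is right for the control.

A sample and a control only need to line up when they are the same form of the protein. Here, the control shows that your antibody recognises FABP4 and that transfer and detection worked. The evidence for the lysate band is that it is single, sharp, the expected size and present only after differentiation, exactly as FABP4 should be. Your repeat also argues against incomplete reduction or overloading, so there is no need to run it again to make the bands match.

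To finish up, I would do the following:

1. Look up the catalogue and lot numbers on the supplier's website, or email them, to get the construct's predicted mass for your records.
2. Check your total protein stain or loading control to confirm that the undifferentiated lane was comparably loaded. Total protein is the better choice, because actin and tubulin can fall during adipocyte differentiation.
3. Keep the same conditions, with undifferentiated cells as your negative control. If you want to compare amounts, first run a series such as 2, 4, 8 and 15 µg, since FABP4 is very abundant in adipocytes and the signal saturates easily.
4. Explain the difference in the figure legend, for example: "Endogenous FABP4 migrates at approximately 15 kDa and the His/T7-tagged recombinant standard at approximately 18 kDa."

If anyone asks for more evidence, an anti-His or anti-T7 antibody should detect the 18 kDa control but not your lysate band, and a FABP4 knockdown would directly test the lysate band's identity. You don't need either to use this as a routine differentiation marker.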